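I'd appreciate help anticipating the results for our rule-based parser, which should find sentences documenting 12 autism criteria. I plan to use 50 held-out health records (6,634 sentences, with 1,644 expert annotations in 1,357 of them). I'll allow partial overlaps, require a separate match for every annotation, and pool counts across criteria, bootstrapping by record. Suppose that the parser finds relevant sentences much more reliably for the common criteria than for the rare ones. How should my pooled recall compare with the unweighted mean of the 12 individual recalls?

Each of the 1,644 annotations enters the denominator under one criterion and ends as either a match or a miss. Sentences without annotations can generate false positives, but these affect precision and leave recall untouched. Pooled recall is therefore the mean of the 12 recalls weighted by annotation count, whereas the unweighted mean gives every criterion one twelfth of the weight.

One possible loss lies between finding a sentence and earning credit for its annotations. There are 287 more annotations than annotated sentences, so a parser returning one match per sentence could find every relevant sentence and still reach only about 83% recall. If the extra annotations belonged mainly to common criteria, their advantage would shrink. Allowing partial overlaps forgives boundary errors but does not recover these misses.

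The size of this loss can be checked with a rough illustration. Suppose four common criteria hold three quarters of the annotations and are detected at 70%, while eight rare ones are detected at 30%. Pooled recall is then 60%, against an unweighted 43%. Charging all 287 extra annotations to the common criteria as unmatchable lowers their recall to about 54%, giving 48% pooled and 38% unweighted. The order survives even this severe case. Reversal would need the common criteria's advantage to be modest to begin with, contrary to the premise.

At the averaging step, a rare criterion may be absent from some bootstrap samples, leaving its recall undefined. This needs a stated handling rule and affects the interval around the unweighted mean, but it does not change the point estimates from the full set.

Pooled recall should be higher than the unweighted mean, because the criteria detected best carry the most weight. The exact gap depends on their counts and recalls. Both figures should be reported with the per-criterion results, since the pooled value mainly describes performance on common criteria.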